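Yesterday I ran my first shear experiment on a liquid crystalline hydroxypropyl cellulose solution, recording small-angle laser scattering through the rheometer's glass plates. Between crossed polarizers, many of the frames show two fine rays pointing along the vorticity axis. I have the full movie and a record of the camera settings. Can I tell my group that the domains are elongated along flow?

You cannot say so yet, because the fixture or optics can produce those rays even with crossed polarizers. Restore yesterday's settings and record sample-free images at several lower plate angles. One image is insufficient, since such rays can appear and vanish as the glass turns. If you find them, clean and repeat the run, then mask any remaining artifact sectors consistently before plotting intensity against azimuth. Your interpretation becomes reasonable if all the blanks are clear and the rays respond reproducibly to shear after cleaning and reloading.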